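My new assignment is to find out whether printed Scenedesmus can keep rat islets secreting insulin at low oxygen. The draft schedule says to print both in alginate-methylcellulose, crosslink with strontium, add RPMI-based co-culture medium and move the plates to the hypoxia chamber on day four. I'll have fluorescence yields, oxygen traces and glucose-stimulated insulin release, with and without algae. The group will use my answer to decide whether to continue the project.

This only tests oxygen support if the algae are alive on day four. As scheduled, they might not be, because going from strontium directly to RPMI-based medium can cause a gradual death that is invisible on printing day. I could end the project over a false negative.

I'm adding one line to the schedule. When the ten minutes in 70 mM SrCl₂ end, I'll drain the bath and immediately put the entire construct under nitrate-based TRIS-phosphate algal medium (TP) for five full minutes. Co-culture medium comes afterward. A dip would leave the algae largely unprotected.

The support for this comes from a single strain, so I want unsoaked constructs and algae kept in TP alongside mine. I'll track greening and yield on days one, four and seven, using (Fm′ − F)/Fm′, where F is the steady signal in light and Fm′ the pulse-saturated one. Catching up can take four to seven days, so I'll confirm oxygen production before starting hypoxia.

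Finally, I need islet viability with and without soaking, since a few survivors can produce a respectable stimulation index.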